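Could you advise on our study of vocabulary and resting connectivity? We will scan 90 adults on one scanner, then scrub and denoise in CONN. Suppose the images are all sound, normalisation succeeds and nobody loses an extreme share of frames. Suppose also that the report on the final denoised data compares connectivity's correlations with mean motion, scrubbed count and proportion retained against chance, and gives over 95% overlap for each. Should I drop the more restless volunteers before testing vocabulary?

Dropping them as a reflex would cost you participants and statistical power without addressing any problem you have found.

The worry with scrubbed data arises when they are accepted on mean motion alone. That mean covers only the frames that were kept, and connectivity can pass against it while still varying with how much each person lost. Your report would already answer that worry, because it includes both scrubbed count and proportion retained. It also describes the denoised data that you will analyse, and with one scanner there is no further pooled sample to examine.

The usual grounds for exclusion are absent too, since you would have no corrupted images, failed normalisations or extreme data loss. Removing people in order of frames lost is an option for a site that keeps failing, and yours would have passed.

Save the report, and state the three overlap values and your scrubbing thresholds in the methods. Leave the denoising settings as they are, keep all 90 adults and go ahead with the vocabulary analysis.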